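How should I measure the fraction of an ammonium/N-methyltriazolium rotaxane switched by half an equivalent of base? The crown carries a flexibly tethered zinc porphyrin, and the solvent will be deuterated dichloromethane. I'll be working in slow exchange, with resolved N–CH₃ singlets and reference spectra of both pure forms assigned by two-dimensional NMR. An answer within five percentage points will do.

**Best answer**

Most people would worry about the two forms averaging into one peak, but slow exchange rules that out.

A subtler issue is that you have an unusual member of a familiar family, and family expectations can hide real differences. In macaque gene therapy, for instance, experience with HIV antibodies can overstate how readily another antibody will be rejected, possibly because the HIV ones are so heavily mutated.

Here, plain shuttles teach that base moves the methyl upfield, whereas yours should move about 0.6 ppm downfield, probably because shuttling undoes a fold that holds the porphyrin near the triazolium. Anyone labelling peaks by the old rule would swap the two forms.

That mistake requires a borrowed assignment, however. Yours come from the compound itself, and a three-proton singlet has the same area wherever it lands. Integrate as usual in a fully relaxed spectrum, and divide the deprotonated form's methyl area by the sum of both.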